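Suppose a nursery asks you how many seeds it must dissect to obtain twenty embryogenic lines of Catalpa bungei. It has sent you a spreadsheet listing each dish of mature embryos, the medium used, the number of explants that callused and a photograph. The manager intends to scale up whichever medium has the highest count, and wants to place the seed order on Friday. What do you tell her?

First, recount by color, because dying callus inflates those totals. In these embryos, standard 2,4-D with little cytokinin gives brown tissue that fails on transfer. You want green, compact callus, and MS with 1.5 mg/L benzyladenine and 0.2 mg/L NAA gives green callus roughly half the time. About half of that advances on cytokinin-rich DKW medium, and perhaps a sixth of the remainder turns embryogenic back on MS salts. Multiply, and you get about four per hundred, so budget 500 explants. Her genotype may differ, so have her check those rates, and the explants per seed, in a pilot.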